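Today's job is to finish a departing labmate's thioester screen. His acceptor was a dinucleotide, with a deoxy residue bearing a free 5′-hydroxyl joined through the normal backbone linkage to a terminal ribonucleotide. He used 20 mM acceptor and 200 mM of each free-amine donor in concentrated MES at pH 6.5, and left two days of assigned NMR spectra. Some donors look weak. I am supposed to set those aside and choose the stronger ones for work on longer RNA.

I should keep his data and make the shortlist in the normal way. My one hesitation was that a phosphate-bearing acceptor can make a useful donor look poor. That happens with nucleoside 5′-mono-, di- and triphosphates, whose additional charge probably raises the pKa of the diol. Had he used one of those, I would start again with the bare nucleoside.

His only phosphate, though, is the bridge between the two residues. It is a diester with one negative charge, just as at a real RNA terminus, so I have no reason to blame it for the weak reactions. The deoxy residue also leaves no internal 2′-hydroxyl to inflate conversion.

For each donor, I will integrate the ribose H1′ signals and calculate the share belonging to the two monoesters and the bis-ester together. Near ties will stay on the shortlist, since their order could change on RNA.

Outcomes elsewhere have been uneven, so I will verify my choices on a labelled duplex, keeping the denaturing gel cold and near pH 5.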